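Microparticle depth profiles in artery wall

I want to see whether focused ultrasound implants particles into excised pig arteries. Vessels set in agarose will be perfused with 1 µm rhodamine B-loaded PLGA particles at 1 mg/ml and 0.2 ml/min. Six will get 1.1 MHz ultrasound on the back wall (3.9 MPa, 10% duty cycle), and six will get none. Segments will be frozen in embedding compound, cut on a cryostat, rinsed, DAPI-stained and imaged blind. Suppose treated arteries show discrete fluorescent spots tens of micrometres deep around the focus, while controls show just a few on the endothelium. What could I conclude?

Focused ultrasound at 1.1 MHz and 3.9 MPa can drive cavitation, and bubbles collapsing near a wall produce jets and local flows that can push particles into tissue. Passive movement of 1 µm particles through intact artery wall is negligible, and released rhodamine would give a diffuse glow, so discrete spots indicate particles or small clusters.

Could the cryostat blade have dragged them in from the lumen? Particles are held in a frozen block during cutting, and any that were dislodged would tend to leave streaks along the cutting direction, lying loose where rinsing can remove them. Controls received the same suspension and sectioning, yet their particles stayed on the endothelium. Smearing is therefore a poor explanation for deep spots grouped around the focus in treated vessels alone.

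You could conclude that ultrasound implanted particles locally, tens of micrometres into the wall of excised pig arteries under these conditions. Report spot counts against depth and distance from the focus, treating each artery as one replicate, with six per group.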